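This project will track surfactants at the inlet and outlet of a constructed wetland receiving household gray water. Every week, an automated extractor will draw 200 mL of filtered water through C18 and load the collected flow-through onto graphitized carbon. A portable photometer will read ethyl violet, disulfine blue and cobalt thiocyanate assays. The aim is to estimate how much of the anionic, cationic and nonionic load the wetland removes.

The unit of measurement will be the individual cartridge extract. C18 recovers mainly anionics and nonionics, whereas carbon recovers mainly cationics and nonionics. A common collection vial would let anionics mask cationics, entirely so at a severalfold excess. Cationics, for their part, can inflate nonionic readings by nearly half at equal concentrations. Because the mixture may change across the wetland, these errors would not cancel between inlet and outlet.

1. We will program the extractor to elute each cartridge into a different vial with 8 mL of acetonitrile.

2. Each eluate will be dried under nitrogen and redissolved in 4 mL of ultrapure water.

3. Each extract will supply 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics. All six assays are required because the classes overlap between cartridges. The ethyl violet assay will include sodium sulfate, and each cartridge type will have procedural blanks.

4. Extract concentrations will be C = D × (A − A_blank)/m, where A is absorbance, m is the calibration slope and D is any dilution beyond that of the standards.

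5. Only at this stage will we add results. Each class's water concentration will be (C₁V₁ + C₂V₂)/V_sample, using the redissolved volumes V₁ and V₂. Inlet and outlet totals will then be compared, allowing for flow.

6. A replicate of every extract will be spiked with cationic standard. Where recovery is poor, a nondetect will not count as absence. We will flag nonionic values wherever the same extract holds comparable cationic concentrations.

7. A mixed standard in site water will undergo the whole procedure alongside an unspiked sample, and we will check for breakthrough before increasing sample volumes.

The expected interferences rest on limited work with model surfactants in salt water. We will therefore report our own recoveries, borrow no correction factors, and present cationic values as likely underestimates.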